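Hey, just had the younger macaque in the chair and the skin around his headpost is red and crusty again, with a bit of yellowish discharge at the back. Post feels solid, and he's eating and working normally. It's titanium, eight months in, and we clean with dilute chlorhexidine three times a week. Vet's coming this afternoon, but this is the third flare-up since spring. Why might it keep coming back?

Most likely there's a bacterial biofilm on the implant where the skin never fully seals, so cleaning settles each flare without removing the source. A solid post and normal behavior are reassuring, but don't exclude deeper infection. I'd go through these with the vet, in this order.

1. A pocket at the back may be trapping debris and sheltering bacteria, especially if it always starts there. The vet can probe under sedation, then flush, debride or open it to drain. Antibiotics alone often bring only temporary relief.

2. The skin may be under tension, rubbing or getting picked. Look for retraction, an exposed leg or contact with the head holder, and video him in his cage. Relieve any rubbing, offer more foraging if he picks, and ask about pain relief.

3. The cleaning may be irritating it, particularly if redness is uniform and worse afterward. Check that the chlorhexidine is freshly diluted to about 0.05% and free of detergent and alcohol. Clip the hair, soak crusts off with sterile saline and dry gently.

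4. A screw or the underlying bone may be infected. This is less likely but matters most, and the other screws can keep the post feeling firm. A draining tract, exposed bone or focal tenderness calls for radiographs or CT, and possibly hardware removal.

Before the visit, photograph the margin, gather the dates and treatments of earlier flares, and leave off antiseptic and ointment so they don't spoil the culture. Ask for a deep sample with sensitivities, taken after saline cleaning and before antibiotics, since surface swabs mostly grow colonizers. Hold off head fixation until he's been seen.

If it returns despite targeted treatment, I'd image it even with a firm post and discuss revising the margin. Call the vet immediately for any post movement, spreading swelling, fever, appetite loss, lethargy or neurological signs. Use full macaque precautions, including eye protection, when flushing.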